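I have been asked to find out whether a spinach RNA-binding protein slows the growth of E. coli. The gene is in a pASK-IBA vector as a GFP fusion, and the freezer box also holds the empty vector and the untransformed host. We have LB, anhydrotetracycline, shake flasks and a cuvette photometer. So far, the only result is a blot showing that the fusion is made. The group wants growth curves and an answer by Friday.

An induced growth curve reflects both what the protein does and what induction does to a cell carrying the vector. My instinct is to add inducer at inoculation and get a long exponential phase. But anhydrotetracycline added that early can slow cells carrying an empty vector while leaving plasmid-free cells unharmed. Against uninduced cells I could overstate the protein's effect, and against a struggling empty vector I could miss it. The control would expose this problem, but avoiding it depends on when I induce.

1. I will start three independent cultures each of construct and empty vector in the same host, plus plasmid-free cells without antibiotic.
2. I will dilute the overnights to OD600 0.05 and grow them without inducer.
3. As each reaches 0.5, I will split it, giving one half 0.2 µg/mL anhydrotetracycline and the other solvent. This wait matters most, and it still leaves enough growth to see an arrest.
4. I will read OD600 then and every 30 minutes for four hours, diluting dense samples into the linear range.
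5. Since growth will not stay exponential, I will calculate doublings at two hours, D = log2(final OD / OD at induction).
6. For each culture, I will take ΔD = D(induced) − D(uninduced). Values more negative for the construct than for the empty vector indicate inhibition.

Before believing anything, I need the two empty-vector curves to overlap. Otherwise I will lower the dose or induce later, then repeat the blot. I should also look for filaments under the microscope, since they distort OD. GFP is bulky, so any inhibition needs confirming with a small tag.

A mild effect could escape this short window. If I need longer, I will first induce the empty vector at 0.1, 0.25 and 0.5 and take the earliest harmless density. The evidence for 0.5 is narrow and the mechanism is unknown, so my own host has the final say.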